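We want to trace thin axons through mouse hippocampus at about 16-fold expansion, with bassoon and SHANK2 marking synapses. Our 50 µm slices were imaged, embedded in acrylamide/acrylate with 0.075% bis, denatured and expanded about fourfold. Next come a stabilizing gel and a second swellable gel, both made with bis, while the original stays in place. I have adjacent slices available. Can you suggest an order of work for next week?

The key addition is to quench each of the first two gels before casting into it. Half-reacted bis leaves tethered vinyl groups, which survive washing and can link the next network to its predecessor. Linked networks should rearrange less freely, putting even expansion at risk.

1. Incubate with 0.2% ammonium persulfate and 0.2% TEMED in water alone, with no monomer, agitating gently for 2.5 hours at 37 °C.
2. Remove the initiator with two water washes of 30 minutes, first at 37 °C and then at room temperature.
3. Immunolabel, re-expand and cast the uncharged stabilizing gel.
4. Repeat steps 1 and 2, since that gel adds vinyl groups too, and inspect your fluorescence.
5. Infiltrate the final monomer, polymerize and expand in water.

Track landmarks throughout. Total expansion is the factor retained at the last casting multiplied by the swelling afterward. Dividing by it should put bassoon about 150 nm from SHANK2.

Quenching's own contribution has not been isolated, so omit it on adjacent slices and compare scale, registration error and axon continuity.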